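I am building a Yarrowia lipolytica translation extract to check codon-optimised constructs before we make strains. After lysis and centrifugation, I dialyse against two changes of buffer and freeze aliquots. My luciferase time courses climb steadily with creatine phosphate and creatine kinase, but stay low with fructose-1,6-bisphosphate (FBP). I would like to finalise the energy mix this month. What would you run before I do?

Curves like yours can arise when dialysis washes out small molecules that glycolysis probably needs. FBP then supplies little ATP, while creatine phosphate carries on with its added kinase.

I would therefore prepare another batch and hold half back from dialysis. Compare the two sources in each half, starting at 20 mM with 35% extract. Use the same luciferase template everywhere, and include reactions without it. Skipping desalting can flip the order in Pichia, leaving FBP ahead by roughly a factor of two. The evidence is slim even there, so let your own Yarrowia readings decide.

Don't count on rescuing your frozen aliquots with NAD and phosphate, which seem a poor replacement for what was lost. Test supplements before putting them in undialysed extract too, because NAD can depress its output.

Next, adjust FBP together with magnesium, buffer, nucleotides and potassium, and tune creatine phosphate separately. Switch to undialysed extract with FBP if it keeps level with or beats your best creatine phosphate recipe across independent batches. If your work requires dialysis, keep creatine phosphate.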